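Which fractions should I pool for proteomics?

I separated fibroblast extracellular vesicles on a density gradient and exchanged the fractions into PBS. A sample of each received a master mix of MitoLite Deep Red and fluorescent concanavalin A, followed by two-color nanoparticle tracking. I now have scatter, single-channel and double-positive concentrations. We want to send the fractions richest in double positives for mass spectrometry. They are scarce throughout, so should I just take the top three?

These counts arise when a particle carries enough of each dye to be detected in both channels, so anything that suppresses one dye also removes double positives. Concanavalin A (ConA) can do this to MitoLite when they are added together, despite their different targets. Your master mix may have hidden nearly all the MitoLite positives, leaving you to rank noise. Restain fresh aliquots, with MitoLite first, before pooling anything.

1. Titrate the dyes individually so that neither saturates or produces particles in a vesicle-free blank.
2. Combine 10 µL of vesicles, at about 1 × 10¹⁰ particles/mL in PBS, with 1 µL of MitoLite working solution. Keep this dark at room temperature. Try one hour, as the best interval is unknown.
3. Without washing, add 1 µL of ConA working solution. At roughly two hours overall, make up to 1 mL with PBS and measure scatter and both fluorescence channels.
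4. Validate on one fraction before doing the rest. Include unstained, single-dye and master-mix aliquots, matching volumes, dye levels and exposure times as well as you can.
5. Divide each fluorescent concentration by its scatter concentration, then divide the two-dye value by the corresponding one-dye value. This is retention. Expect roughly two thirds or better with staggered addition. For losses beyond replicate variation, try less ConA or a longer head start.
6. Look for aggregation by comparing scatter sizes and counts with the unstained aliquot. Confirm that 0.5% NP-40, applied for 30 minutes before dilution, removes colocalization. ConA signal can survive detergent and does not by itself identify vesicles or an endoplasmic reticulum source.

Now rank your fractions on the new counts, also listing double positives relative to MitoLite positives and to ConA positives. Support for this approach is narrow and lacks confirmation by another technique, so let your own single stains decide whether the ranking is trustworthy.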